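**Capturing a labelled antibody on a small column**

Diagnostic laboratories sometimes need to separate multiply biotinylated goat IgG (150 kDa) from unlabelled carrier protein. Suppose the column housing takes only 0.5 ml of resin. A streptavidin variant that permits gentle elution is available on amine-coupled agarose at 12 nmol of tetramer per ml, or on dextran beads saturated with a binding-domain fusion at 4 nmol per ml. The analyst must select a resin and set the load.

A fixed bed binds an amount of target set by the number of ligands it contains and the number of targets each one captures. Oriented anchoring improves the second quantity, since it avoids the random linkages that can damage binding sites. However, the beads may fill up at a low molar density, probably because anchoring domains and linkers occupy surface. Judging by orientation alone can therefore cost about half the capacity.

Calculate each candidate as follows:

Capacity (mg/ml) = density (nmol/ml) × usable sites × efficiency × target mass (kDa) ÷ 1,000.

For a bulky target, allow two sites per tetramer. Provisional efficiencies are 0.5 for amine coupling and 0.75 for oriented anchoring. The agarose then offers 1.8 mg/ml and the dextran 0.9 mg/ml. Agarose is preferred, and 80% loading of its 0.5 ml bed permits about 0.7 mg of IgG.

These efficiencies have a narrow experimental basis, and sparser coupling or another support could reverse the order. Confirm capacity by overloading for 30 minutes and subtracting unbound and washed-out antibody from the input, then measure recovery in the eluate.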